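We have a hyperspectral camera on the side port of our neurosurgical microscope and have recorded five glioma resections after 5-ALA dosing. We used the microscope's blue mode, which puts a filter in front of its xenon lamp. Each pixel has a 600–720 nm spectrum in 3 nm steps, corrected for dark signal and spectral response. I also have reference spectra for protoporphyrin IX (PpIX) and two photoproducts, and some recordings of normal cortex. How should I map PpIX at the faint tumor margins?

Most people would first fit the references over a background forced to fall, as autofluorescence does. However, some lamp light passes your excitation filter and reflects off the tissue. It grows toward the red, survives both corrections, and can outweigh autofluorescence. A background that cannot rise misfits those pixels, widening uncertainties and probably underestimating faint PpIX.

Fit every pixel with

F(λ) = a·PpIX(λ) + c₁P₁(λ) + c₂P₂(λ) + b₀ + b₁(λ − 660)/60.

Keep a and the photoproduct amplitudes c₁ and c₂ nonnegative. Leave b₀ free and, above all, **allow b₁ to be positive or negative**.

Next, compute the covariance s²(AᵀA)⁻¹ from the residual variance s² and design matrix A. Take the 99.99% confidence half-width h for a, and display each pixel with opacity max(0, 1 − h/a), or zero if a is zero. A fixed cutoff serves poorly because blood changes the detection limit.

The straight line is not proven optimal, so inspect residuals in normal cortex and glare. Add curvature or a measured leakage spectrum only if a systematic pattern remains.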